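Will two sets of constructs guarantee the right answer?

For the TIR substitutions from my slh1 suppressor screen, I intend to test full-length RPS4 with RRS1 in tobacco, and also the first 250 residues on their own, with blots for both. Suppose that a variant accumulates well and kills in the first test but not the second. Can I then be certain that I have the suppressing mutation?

No, but your plan is right. A38V and L101F behave just that way: the short protein stops killing tobacco, while the whole receptor with RRS1 carries on. Using both formats keeps you from discarding such candidates. The pattern demonstrates only that the isolated domain has lost autoactivity, and the fragment might also flag changes that plants tolerate.

To establish cause, cross your line to rrs1-1 and to rrs1-1 rps4-21, and raise the F1 at 21°C. Call the RPS4 mutation responsible when the first cross gives stunted, high-PR1 offspring and the second gives suppressed ones.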